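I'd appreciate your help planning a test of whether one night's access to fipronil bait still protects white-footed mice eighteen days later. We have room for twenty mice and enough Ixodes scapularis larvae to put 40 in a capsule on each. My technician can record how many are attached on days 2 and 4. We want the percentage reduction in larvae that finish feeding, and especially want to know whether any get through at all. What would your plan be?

Your technician's counts will arise from whichever larvae are visible and attached at each inspection. Fed larvae leave, dead ones can stay put, and late or hidden ones can turn up the second time. That mixing is probably why day 2 minus day 4 misses a larger share of completed meals on treated mice than on controls. Under incomplete protection, the difference gives an efficacy roughly 10 to 15 percentage points higher than collecting the fed larvae does. It can tell you that none got through when some did, so build the experiment around collection.

First, divide the mice into ten baited animals and ten controls. Eighteen days after baiting, apply the 40 larvae to each capsule.

Second, put each mouse in a separate cage over its own water moat. Shared water would hide which animal a survivor came from.

Third, search every moat twice a day through day 4, logging replete larvae against the mouse. Extend the searches wherever live larvae are still feeding. Your technician's microscope inspections will show whether visible larvae are engorging or dying in place. Over a third of the larvae applied will go unaccounted for, so don't score a missing larva as fed.

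Fourth, average the replete totals across the controls to get C and across the baited mice to get T, including animals that yield none. The percentage reduction is 100 × (C − T) / C.

Fifth, present all twenty individual totals, because every survivor in the baited group could come from one animal. Plasma fipronil sulfone can help you interpret such a failure, as nearly all survivors come from mice without a quantifiable level.

If the controls feed normally and the baited mice yield no engorging or replete larvae, report 100%. If any baited mouse yields a replete larva, report the calculated reduction and conclude that protection at eighteen days is incomplete.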